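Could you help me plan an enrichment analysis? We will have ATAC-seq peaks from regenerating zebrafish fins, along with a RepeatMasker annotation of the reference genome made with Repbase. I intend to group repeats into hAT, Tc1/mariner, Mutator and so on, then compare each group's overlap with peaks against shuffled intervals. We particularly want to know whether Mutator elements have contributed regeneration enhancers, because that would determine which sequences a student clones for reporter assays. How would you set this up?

First establish what belongs in your Mutator group. Repbase's supposedly autonomous zebrafish Mutator entries do not match the transposases of Mutator-like elements (MULEs). RepeatMasker copies their labels onto every hit, so you could test thousands of intervals without including one confirmed MULE. Shuffling and stricter score cutoffs leave those labels untouched.

1. Extract the consensus of every family labelled Mutator. Include unverified families that dominate your other groups, since it is not established whether those superfamilies are affected.

2. Collect trusted transposases from diverse MULEs and other superfamilies, including hAT and P. Exclude the entries under test so they cannot vouch for themselves.

3. Translate each consensus in six frames and search this collection. Do the same with intact and decayed known MULEs, also withheld. If those controls fail, a candidate's failure cannot show that its label is wrong.

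4. For a closer look, you can add candidates to a curated alignment of the catalytic DDE domain with MUSCLE's profile option, then place those that align in a maximum-likelihood tree. Do not demand terminal inverted repeats, which are undetectable in some real MULEs.

5. Genuine nonautonomous families may have no transposase. First try linking them to a validated family by shared termini, backed by matching target site duplication length, usually 8–11 bp for MULEs.

6. Retain the Mutator name where the domain best matches MULEs or the link is clear. Move clear matches to other superfamilies into those groups, and list everything else as unconfirmed.

7. Run your overlap test on the revised groups, testing unconfirmed families individually under their family names.

If a supported Mutator group is enriched, have the student clone from it. If no family qualifies, report Mutator as "none confirmed" and choose reporters from whichever individual families are enriched, without attributing them to Mutator.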